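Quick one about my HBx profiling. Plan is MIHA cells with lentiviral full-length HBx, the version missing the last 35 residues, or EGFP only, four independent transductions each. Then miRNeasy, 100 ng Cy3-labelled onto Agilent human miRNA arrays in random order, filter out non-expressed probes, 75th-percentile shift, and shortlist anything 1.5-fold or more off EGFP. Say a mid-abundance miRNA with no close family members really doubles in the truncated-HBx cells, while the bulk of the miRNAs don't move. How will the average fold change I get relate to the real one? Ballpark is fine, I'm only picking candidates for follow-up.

This is a favourable case for the array. A mid-abundance miRNA sits well above background and below saturation, and without close relatives there is little cross-hybridizing signal to dilute the change. Because most miRNAs stay put, the 75th percentile is a stable reference, so normalization won't scale the doubling away.

With a cutoff as low as 1.5-fold, I did wonder whether labelling or hybridization differences could distort things. However, labelling efficiency depends mainly on the miRNA's sequence, which is the same in each group and cancels in the ratio. Overall brightness differences are removed by the percentile shift, and random order turns most of what remains into scatter. If replicates vary by roughly 0.2 to 0.3 log2 units, four per group gives a standard error of about 0.2 on the difference, against a true effect of 1.

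Your average should therefore be close to the real change, perhaps slightly compressed by residual background. Expect roughly 1.7- to 2.2-fold over EGFP, which should put it on your shortlist.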